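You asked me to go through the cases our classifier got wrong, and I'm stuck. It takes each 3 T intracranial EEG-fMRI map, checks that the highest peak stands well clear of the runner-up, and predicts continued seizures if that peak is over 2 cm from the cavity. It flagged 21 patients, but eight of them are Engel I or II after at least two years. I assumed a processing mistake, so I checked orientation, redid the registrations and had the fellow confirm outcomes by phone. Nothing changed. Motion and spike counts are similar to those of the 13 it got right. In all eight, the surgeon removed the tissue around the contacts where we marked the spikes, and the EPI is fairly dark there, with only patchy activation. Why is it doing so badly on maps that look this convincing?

My best bet is that signal loss around the electrodes is hiding the true peak, making your rule too pessimistic. Metal contacts cause susceptibility dropout at 3 T, and your EPI is dark exactly where the spikes arose. The activation there breaks into weaker clusters, so a distant, connected region wins by default and stands well clear. The surgeon removes the source and the patient does well, while your classifier sees an unresected peak.

I'd predict continued seizures only when no significant cluster was resected. If the peak was spared but other activation was removed, return "indeterminate", since such patients often do well. This may not hold at every centre, so split all 21 this way, at a few thresholds, and compare outcomes.

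To test for dropout, measure mean EPI intensity and temporal SNR within about 1 cm of the spiking contacts, relative to unaffected grey matter. Compare the eight with the 13, noting whether those contacts were resected. Overlay the analysis mask too, since dark voxels may never have been tested.

- If the mask excludes usable signal, lower its threshold (in SPM, try 0.2 instead of 0.8, with an explicit brain mask) and refit.
- If the signal is gone, have the classifier return "indeterminate" here too. Set that cutoff blind to outcome and apply it to everyone.
- If the signal is adequate, try earlier and later haemodynamic responses, and model only spikes without spread, since the distant peak may reflect propagation.

Any revised rule will need testing on new patients. For future scans, thinner slices and a shorter echo time should reduce the dropout.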